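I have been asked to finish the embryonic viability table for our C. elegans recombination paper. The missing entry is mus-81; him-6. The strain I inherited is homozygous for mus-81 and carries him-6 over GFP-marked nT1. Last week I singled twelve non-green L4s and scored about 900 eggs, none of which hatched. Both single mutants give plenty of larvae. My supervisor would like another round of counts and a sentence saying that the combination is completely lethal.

Every mother I scored came from an nT1 stock. They no longer carry the balancer, but it may still affect the result. This genotype can give no viable progeny when derived from nT1, yet roughly 15–20% when derived from hT2. More counts would only repeat the same stock history.

I will build mus-81/hT2; him-6 from mutations outcrossed at least four times, and freeze it early because him-6 destabilizes the genome. From green mothers I will pick non-green L4s and divide hatched eggs by eggs laid, using only these first-generation homozygotes. Independence predicts the product of the single-mutant viabilities, about 0.84 × 0.43 = 0.36, so a value well below that still indicates a synthetic reduction.

The cause is unknown and the direct evidence is thin, with background effects not excluded. I will therefore also try propagating the doubles without a balancer, genotype the survivors, and repeat with a second allele. For now, my sentence will say that no eggs hatched from nT1-derived homozygotes and that the balancer may contribute.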